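A test with a wide margin for success conceals partial losses.

A kinase can reduce the coating of parasite vacuoles by interferon-induced proteins, yet appear inactive after strong induction, possibly because its targets overwhelm it. Counting coated vacuoles compounds the problem, since thin coats still count.

Similarly, proteins in membrane patches called lipid rafts resist cold detergent even when their attachment is weakened. Mutant and normal cells look alike until an intermediate temperature makes the test harder to pass for loosely held protein.

**Exercise**

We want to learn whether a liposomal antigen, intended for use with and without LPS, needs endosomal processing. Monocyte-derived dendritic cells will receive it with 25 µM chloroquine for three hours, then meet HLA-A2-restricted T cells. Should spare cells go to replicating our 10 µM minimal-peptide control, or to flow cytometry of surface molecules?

**Solution**

The control is easy to pass, so it may stay maximal despite damage. Abundant peptide, like cold detergent, probably forgives a weakened system. Limited evidence shows that this chloroquine treatment can lower HLA-A2 while peptide responses stay normal, so processing could be blamed wrongly.

Choose cytometry. Measure HLA-A2 intensity, drug over vehicle, under matching conditions. If it falls, impaired processing cannot be separated from reduced MHC-I. Because TLR4 stimulation can make presentation proteasome-dependent, assign routes separately with and without simultaneous LPS (100 ng/ml), using inhibitors that preserve HLA-A2, such as epoxomicin and MG132.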